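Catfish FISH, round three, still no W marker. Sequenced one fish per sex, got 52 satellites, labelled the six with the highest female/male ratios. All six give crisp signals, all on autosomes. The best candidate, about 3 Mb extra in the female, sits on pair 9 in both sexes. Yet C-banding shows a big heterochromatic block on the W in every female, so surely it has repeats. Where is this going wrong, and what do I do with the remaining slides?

The likeliest problem is selecting by ratio alone. With one fish per sex, individual variation in autosomal arrays can dominate, as pair 9 suggests. Autosomal copies also pull a W satellite's ratio towards 1. Alternatively, the block may carry microsatellites or transposons.

1. Try your top few satellites by abundance and some moderately abundant ones, regardless of ratio, plus any lacking male reads, even if rare. Success isn't assured, so check several fish per sex, comparing position as well as brightness.
2. Use two slides for labelled female genomic DNA with excess unlabelled male competitor, starting around 20-fold, alongside a male control. A bright W indicates female-enriched sequences, while a blank suggests shared repeats.
3. Try a few microsatellite probes and 18S, since both can accumulate on fish Ws. C-band afterwards to confirm the chromosome.
4. Freeze the rest dry at −20 °C. If needed, sequence at least three more fish per sex individually, ranking all repeat classes by consistent female excess. This reduces false positives but can still miss shared satellites.

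If nothing emerges, microdissect the W from fresh spreads for a paint.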